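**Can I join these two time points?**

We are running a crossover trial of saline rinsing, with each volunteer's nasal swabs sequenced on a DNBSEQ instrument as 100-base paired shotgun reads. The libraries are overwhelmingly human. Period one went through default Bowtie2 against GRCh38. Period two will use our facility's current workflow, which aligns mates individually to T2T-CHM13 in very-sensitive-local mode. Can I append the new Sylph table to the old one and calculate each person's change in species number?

**Best answer:** Reprocess first. The newer settings alone could make a volunteer seem to lose roughly two species in three. Using people as their own controls cannot cancel a processing change between visits. Matching the references is not enough either, because the drop follows the alignment settings.

Take the input reads from both periods and make two sets against T2T-CHM13, one with default end-to-end alignment and one with unpaired `--very-sensitive-local`. Drop a pair whenever either mate aligns. Run Sylph identically, then find 1 − (sensitive species number / default species number) for every swab. The expected size rests on narrow evidence, and this tells you what holds on your instrument. Estimate the rinsing effect separately within each set and present both estimates.

Don't skip this because the periods overlap on an ordination or the facility recovers its simulated viruses. The species that disappear are mostly scarce, so both checks can look excellent while richness collapses. They could be real bacteria stripped of reads or false calls caused by human DNA, so trust a rinsing effect most when both filters support it.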